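Play the same sounds to people in a scanner and to a neural network, and one network layer will best match a given patch of auditory cortex. New listeners tend to confirm the choice. Switch from regression, which reweights the network's features, to an unweighted similarity measure, and another layer may win.

Protein simulators face something similar when ranking models of atomic forces. Reruns on a single protein may consistently favour one model, although another protein or another structural measure favours its rival. In both fields, confidence comes cheaply from repeating the part of the work that changes the answer least.

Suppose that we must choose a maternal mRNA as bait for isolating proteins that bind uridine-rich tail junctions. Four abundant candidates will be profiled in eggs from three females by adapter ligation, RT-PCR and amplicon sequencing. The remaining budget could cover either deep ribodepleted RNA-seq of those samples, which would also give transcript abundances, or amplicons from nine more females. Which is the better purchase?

Extra females would do what extra listeners or reruns do, confirming the result under one way of measuring. The amplicon protocol, like the metric or the lone protein, would go unchallenged. That matters because it can make uridine appear about as frequent as adenosine at the tail's first position, when another method finds only a few percent. The evidence is limited and the explanation unknown, so no correction factor is available. We could end up designing bait around a junction that is rare in eggs.

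Buy the RNA-seq. A second metric can be applied to existing brain scans, but a second analysis of amplicons retains any bias from ligation and PCR. Extract reads crossing each candidate's UTR-tail boundary, and check against the genome that the uridines are not leftover UTR. Aim for a few dozen reads per candidate, record the counts by method, and choose a bait only where both preparations support the frequency and position of its uridines.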